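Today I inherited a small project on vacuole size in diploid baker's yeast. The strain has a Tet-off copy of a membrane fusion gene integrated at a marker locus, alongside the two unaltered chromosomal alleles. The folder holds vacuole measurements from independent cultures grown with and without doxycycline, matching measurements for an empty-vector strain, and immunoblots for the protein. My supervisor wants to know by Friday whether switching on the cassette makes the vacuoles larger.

Can I trust the comparison with and without drug? I would hesitate if the Tet-off copy were the cell's only source of this protein. Losing native regulation can leave such a strain impaired before any repressor goes in, even with ordinary growth and transcript levels. I would then need wild type and a native-promoter add-back to see how much of the effect I was missing.

But both native alleles are still in place here. Doxycycline only removes a surplus, and the effect of that surplus is exactly what I've been asked about. There is no lost function to rescue, so I'll run the usual analysis.

First I'll check on the blots that protein levels are higher without doxycycline. For each culture I'll divide mean vacuole size without drug by the size with drug, then summarize those ratios with a confidence interval across cultures. If the empty-vector strain responds to the drug, I'll divide out its ratio. An interval above 1 supports enlargement by extra expression. The folder already has what I need for Friday.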